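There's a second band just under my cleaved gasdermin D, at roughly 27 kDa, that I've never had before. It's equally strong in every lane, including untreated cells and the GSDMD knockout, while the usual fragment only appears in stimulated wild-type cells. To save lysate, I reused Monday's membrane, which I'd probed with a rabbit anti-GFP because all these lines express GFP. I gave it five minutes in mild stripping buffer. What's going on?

That is almost certainly GFP, detected by antibody left over from Monday. GFP runs at about 27 kDa and is in all your lines, and five minutes of mild stripping often leaves primary behind for an anti-rabbit secondary to find. The knockout rules out a GSDMD product.

To confirm, overlay Monday's image using the ladder. Then strip for 30 minutes at 50°C in 2% SDS, 62.5 mM Tris pH 6.8 and 100 mM mercaptoethanol in a hood. Wash thoroughly, reblock, and check with secondary alone before reprobing.

Harsh stripping loses some protein, so use a fresh blot for quantification, or if the band persists. Next time, probe for cleaved GSDMD first and GFP afterwards, ideally with a mouse antibody.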